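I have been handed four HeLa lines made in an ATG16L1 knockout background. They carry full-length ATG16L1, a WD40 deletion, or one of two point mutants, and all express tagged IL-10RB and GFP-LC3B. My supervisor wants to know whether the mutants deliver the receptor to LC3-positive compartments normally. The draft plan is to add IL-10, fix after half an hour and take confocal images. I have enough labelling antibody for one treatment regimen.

What will a fixed image actually catch? Overlap is roughly arrival rate times residence time, and this receptor probably meets LC3 only briefly. With IL-10 alone, all four lines could sit near background. My one regimen should therefore be bafilomycin A1 followed by ligand.

I hesitate because bafilomycin blocks V-ATPase-driven LC3 lipidation, which also needs the WD40 domain. But sharing a domain does not mean sharing a drug sensitivity. For IL-10RB, the drug reveals WD40-dependent overlap.

I will pretreat with 100 nM for two hours, label on ice with drug present, then add warm medium containing drug and 50 ng/ml IL-10 for 30 minutes. The evidence is thin and these timings are provisional, so I will try them on the two controls first.

For each cell, I will divide LC3-positive receptor vesicles by all receptor vesicles, report the total separately, and shift one channel to estimate chance overlap. Each mutant gets the score (mutant − deletion)/(full-length − deletion), provided the controls separate clearly.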